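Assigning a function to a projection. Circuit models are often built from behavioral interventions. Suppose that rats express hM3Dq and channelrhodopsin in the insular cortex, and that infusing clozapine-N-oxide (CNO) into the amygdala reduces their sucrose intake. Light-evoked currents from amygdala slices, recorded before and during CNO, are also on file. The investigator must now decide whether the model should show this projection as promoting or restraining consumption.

The answer depends on what the drug did to transmission. If it strengthened the input, lower intake suggests that the projection restrains consumption. If it weakened the input, the same behavior suggests that the projection promotes consumption.

The receptor's excitatory reputation cannot decide the matter. Acting on terminals, hM3Dq can depress evoked currents, by roughly a third in the rat ventromedial prefrontal pathway to basolateral amygdala. Evidence remains scarce and laboratories differ, so check each projection separately.

Begin with the recordings. For each cell, average five stable baseline minutes to obtain B and the final five minutes in CNO to obtain C. Compute 100 × (C − B)/B and test for change in either direction. Where paired pulses were given, a falling first response with a rising second-to-first ratio points to reduced release. Confirm that receptor-free controls are unaffected.

Then assign the projection's role using the measured direction, after checking locomotion and behavioral controls that cross receptor with drug. Keep the assignment provisional, since slices may differ from intact animals. If transmission shows no clear change, leave the role unassigned.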